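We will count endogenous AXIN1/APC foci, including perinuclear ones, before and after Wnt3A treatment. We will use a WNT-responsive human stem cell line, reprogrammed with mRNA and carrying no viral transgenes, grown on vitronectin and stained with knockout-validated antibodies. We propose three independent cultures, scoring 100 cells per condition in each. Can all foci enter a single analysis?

Nonspecific staining would be most reviewers' concern, but the knockout validation answers it. Pooling does assume that nothing peculiar to the line herds the markers together. A resident foreign protein can do that, creating a second class of object that skews every replicate alike.

In HEK293, adenoviral E1B-55k can collect endogenous AXIN1, APC, DVL2 and tankyrase into a 1–4 µm perinuclear body, usually one per cell. Reports are mixed, so anyone using that line should check by co-staining, score the bodies separately, and confirm by knockdown and in cells lacking the protein.

That artifact requires E1B-55k, however, and your cells have no gene for it. Lying beside the nucleus is no reason to reject a focus. Keep the single analysis, apply the same thresholds to both conditions, and compare per-culture means, treating the three cultures as your replicates.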